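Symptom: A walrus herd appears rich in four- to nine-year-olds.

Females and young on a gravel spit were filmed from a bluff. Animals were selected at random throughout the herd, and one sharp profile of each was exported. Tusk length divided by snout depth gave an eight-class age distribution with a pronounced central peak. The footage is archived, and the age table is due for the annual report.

Likely cause: Some of those animals may be older than scored. A profile can look square while the tusk leans out of the image plane, shortening it by the cosine of that angle.

Fix: Reopen the footage for every selected animal, including those with excellent stills. Scan about 40 seconds either side of the selection frame and remeasure where the tusk is closest to perpendicular to the sight line. For females aged 2, 3, 4–5, 6–9, 10–15 and over 15, depth ratios start at 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Identify calves and yearlings by body size.

Fallback: If footage is too brief, report ages 0–2, 3–5 and 6+, placing unmeasurable animals by eye. Better views may move about a third of fine assignments but few broad ones. State that ages probably still run low, and do not call the peak strong recruitment.

Check: Those rates rest on little evidence and cannot serve as corrections. Tally the frequency and direction of changes in your own classes, and merge unstable ones.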